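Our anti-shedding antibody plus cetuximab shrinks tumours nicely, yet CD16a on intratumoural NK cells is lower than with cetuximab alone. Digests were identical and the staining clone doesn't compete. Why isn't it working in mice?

It may well be working. The tumours are responding, and intratumoural CD16a can fall despite an effective blocker, probably because surface levels also reflect internalisation and synthesis.

Check blood NK cells first, where cetuximab-induced loss and its prevention are easier to see. Compare isotype, cetuximab alone and the combination in seven to ten mice each, around three weeks after inoculation. Stain promptly in the cold and score the CD16a-positive percentage of live CD45-positive, CD3-negative, NK1.1-positive cells. Confirm that cetuximab lowers it in your model, since rescue requires a loss, then test whether your antibody prevents that.

Within tumours, engaged receptor may be internalised and degraded, or TGF-beta may reduce expression, though neither explanation is proven. Compare surface with total staining after permeabilisation, using a clone validated on fixed cells. Preserved total signal supports internalisation, although low signal cannot exclude degradation. Sampling 24 to 48 hours after the first dose should give a fairer comparison.

Shrinking tumours can also recruit or expand CD16a-low cells, or lose the most active ones. Count CD16a-positive NK cells per milligram in size-matched tumours, compare intensity within maturation subsets, and keep CD16 out of your NK gate. Use CD49a and CD49b to separate out ILC1-like cells.

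If blood shows loss without rescue, shedding may really be continuing. If the antibody targets ADAM17, confirm that it recognises the mouse enzyme, which cuts human CD16a on mouse cells. Then check target occupancy at trough and increase the dose or frequency if that is low.

If blood is unclear, stimulate NK cells from your model with PMA, or with cetuximab-coated targets for one to four hours, adding your antibody, an isotype control or a small-molecule ADAM17 inhibitor. Include unstimulated cells, and measure surface, total and soluble CD16a. Less soluble receptor means the block works, even if surface staining falls. Suppression by only the small molecule points to your antibody.

For the next cohort, add plasma soluble CD16a, checking that your antibody does not interfere with the ELISA or prolong the fragment's circulation. If results remain ambiguous, an Fc-silent version and an antibody-only arm will help show whether the benefit comes from something other than CD16a protection.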